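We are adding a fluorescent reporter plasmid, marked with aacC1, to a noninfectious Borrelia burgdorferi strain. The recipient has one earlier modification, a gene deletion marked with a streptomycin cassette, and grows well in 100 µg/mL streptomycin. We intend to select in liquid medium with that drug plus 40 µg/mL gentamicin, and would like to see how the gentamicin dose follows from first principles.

Electroporation leaves a few transformants among many unchanged parents. Each population grows when the dose is below its minimum inhibitory concentration (MIC), so selection requires:

parent MIC ≤ dose < transformant MIC.

For gentamicin, the lower bound is ordinarily about 20 µg/mL. A resident PflgB-aphI kanamycin cassette can lift it roughly fourfold, demanding at least 80 µg/mL. This recipient carries only a streptomycin marker, which gives no major protection against gentamicin. Since aacC1 cells tolerate hundreds of µg/mL, 40 satisfies both bounds. Select as intended, with the usual no-DNA control.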